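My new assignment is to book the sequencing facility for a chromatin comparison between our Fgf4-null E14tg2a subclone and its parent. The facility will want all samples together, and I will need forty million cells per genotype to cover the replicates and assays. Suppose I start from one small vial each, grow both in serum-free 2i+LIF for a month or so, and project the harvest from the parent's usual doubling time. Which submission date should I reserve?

That projection could leave me without enough mutant chromatin. Experience at the bench is that these mutants multiply far more slowly during prolonged serum-free 2i+LIF culture, for reasons still unknown. I will include 10% fetal bovine serum from thawing, a serviceable recipe without proven superiority. The parental samples get identical exposure, since serum's effects may persist, and both lose it at least a day before collection. I will reserve the date using the mutant's own counted expansion in that medium, allowing for the withdrawal day.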